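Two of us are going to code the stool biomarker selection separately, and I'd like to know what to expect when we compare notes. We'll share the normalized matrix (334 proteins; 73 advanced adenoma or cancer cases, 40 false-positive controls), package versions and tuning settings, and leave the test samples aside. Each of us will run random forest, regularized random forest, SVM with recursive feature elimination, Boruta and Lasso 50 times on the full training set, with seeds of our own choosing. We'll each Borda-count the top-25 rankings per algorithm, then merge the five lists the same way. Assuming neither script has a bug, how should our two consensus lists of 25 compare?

Both analyses begin with the same 113 samples and 334 proteins, and every run uses the full training set. No difference therefore enters through patient selection, normalization or tuning settings. What can differ is the internal randomness: bootstrap samples and candidate variables in the forests, shadow features in Boruta, and any cross-validation folds. At fixed settings, Lasso and SVM elimination are essentially deterministic.

Seed dependence could matter in a single run, especially for regularized random forest, where one correlated protein can displace another. However, aggregating 50 runs reduces the random error in each mean Borda score roughly sevenfold. Correlated proteins that alternate between runs acquire fairly stable shares of the points. Both scripts are thus estimating the same average ranking, and seeds can reorder only proteins with close scores.

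Each cut to 25 then leaves lower-ranked proteins behind. A borderline protein may survive in one person's algorithm list and vanish from the other's, but it carries very few points into the final merge. Substantially changing the consensus would require large shifts, usually in several algorithms, which is unlikely after averaging. Ties offer another route to disagreement, particularly if Lasso retains fewer than 25 proteins. Arbitrarily padding that list could affect the lower consensus ranks, so a shared rule for ties and unselected proteins is sensible.

The two consensus lists should be nearly identical. As a rough estimate, 23 to 25 proteins should be shared, with the same leaders, a few swaps between neighbours and any membership differences near the cutoff. A much larger discrepancy would point to different ranking conventions before unlucky seeds. This agreement demonstrates computational reproducibility on these patients, while performance in new patients remains a question for the test samples.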